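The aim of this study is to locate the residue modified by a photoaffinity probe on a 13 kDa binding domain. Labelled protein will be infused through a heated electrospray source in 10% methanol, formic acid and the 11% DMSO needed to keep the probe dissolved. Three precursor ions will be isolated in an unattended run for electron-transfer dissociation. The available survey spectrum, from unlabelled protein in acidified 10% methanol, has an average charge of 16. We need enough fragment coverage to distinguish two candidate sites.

Fragment spectra arise only from ions inside the isolation window, and the spray solvent helps determine which charge states are there to isolate. DMSO at 5–15% can shift even acid-unfolded protein to lower charge, although its low volatility suggests the opposite. Precursors copied from the survey could therefore be too weak to yield site-defining fragments.

Our provisional centre will be 16 × 0.85–0.9, or about 14+. Because this shift has limited and conflicting support, we will first record the full envelope of labelled protein in 11% DMSO at the final source settings.

From that spectrum, we will take the three adjacent states with the highest combined intensity, confirming that they contain the tallest peak and outperform the sets one charge above and below. Isolation centres will be M/z + 1.007, with the probe included in the average mass M. Reaction times will be optimised on these precursors, since electron transfer depends strongly on charge.

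A site will be assigned only when unmodified and probe-bearing fragments bracket it and exclude the other candidate.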